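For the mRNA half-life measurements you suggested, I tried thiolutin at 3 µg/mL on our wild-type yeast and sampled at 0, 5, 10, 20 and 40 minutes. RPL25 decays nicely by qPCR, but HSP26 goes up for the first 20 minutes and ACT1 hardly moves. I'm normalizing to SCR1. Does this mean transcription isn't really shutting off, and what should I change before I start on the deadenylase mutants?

Transcription is probably mostly off, but not at every gene. Thiolutin provokes a stress response, and heat shock genes such as HSP26 can escape inhibition at 3 µg/mL. ACT1 is fairly stable, so a small drop over 40 minutes is easily lost in qPCR noise. RPL25 is encouraging but not proof, because stress itself represses ribosomal protein genes. SCR1 is stable enough to keep as your reference.

Before starting the mutants, compare 3, 6 and 10 µg/mL in wild type, using fresh stock and a DMSO control. Sample at 0, 5, 10, 20, 40, 60 and 90 minutes, harvesting rapidly and freezing immediately. Include a short-lived transcript outside the ribosomal protein group, such as MFA2 in MATa cells. Choose the lowest dose that gives prompt exponential decay, because thiolutin also slows mRNA degradation at higher doses. Pol II ChIP at ACT1 and HSP26 before and 10 minutes after treatment would test shutoff directly.

Check that dose in each mutant and harvest at matched OD600, around 0.5, since ccr4 and pop2 deletions grow slowly and may respond differently. Treat the half-lives as relative comparisons.

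If your targets are stress induced or ACT1 stays flat, switch to 4-thiouracil labeling. For just a few transcripts, GAL promoter shutoff with glucose also works well.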